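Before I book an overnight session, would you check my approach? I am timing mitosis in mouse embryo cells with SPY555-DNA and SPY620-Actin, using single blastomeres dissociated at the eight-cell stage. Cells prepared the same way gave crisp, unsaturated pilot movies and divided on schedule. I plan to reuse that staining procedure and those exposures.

Go ahead as planned. Preparation becomes a concern with mouse zygotes still inside the zona pellucida, where acid Tyrode's removal reportedly boosts labeling and can make earlier exposures too strong. Your dissociated blastomeres have no zona around them, and neither did your pilot cells, so there is nothing to remove or recalibrate.

Stain exactly as before, load the saved settings, and confirm in the opening frames that there is headroom for condensed chromosomes. Keep some unstained blastomeres alongside as your routine check on division timing.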